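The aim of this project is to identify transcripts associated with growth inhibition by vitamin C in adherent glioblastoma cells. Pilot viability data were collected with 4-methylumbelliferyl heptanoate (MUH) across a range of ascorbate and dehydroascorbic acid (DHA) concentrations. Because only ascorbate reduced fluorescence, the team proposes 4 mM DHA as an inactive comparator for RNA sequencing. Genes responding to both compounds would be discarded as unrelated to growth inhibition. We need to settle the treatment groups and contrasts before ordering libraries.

**Rationale.** The proposed filter depends on DHA being inactive, which MUH alone cannot establish. MUH reports total esterase activity. In glioblastoma cells it can remain almost constant while DHA reduces counts and lowers sulforhodamine B (SRB) protein staining by as much as half. Agreement among these readouts for ascorbate does not carry over to DHA. An active comparator could make us discard the very genes we seek. Because the supporting evidence is narrow, we will test our own cells before sequencing.

**Measurements.** We will dose separate 24- and 48-hour plates, seeded to keep untreated wells within both assays' linear ranges. Parallel wells will be imaged and counted repeatedly, beginning before treatment.

After a PBS wash, assay wells will receive 100 µg/mL MUH in medium lacking serum and phenol red for up to an hour at 37 °C. Fluorescence will be read at 355 nm excitation and 460 nm emission.

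The same wells will immediately be washed twice with cold PBS, fixed in 10% trichloroacetic acid for 30 minutes at 4 °C, rinsed four times with water and dried. We will apply 0.4% SRB in 1% acetic acid for 10–30 minutes, rinse in 1% acetic acid, dry, and dissolve the dye in 10 mM Tris base. Absorbance at 620 nm will be subtracted from that at 520 nm.

**Analysis.** Both assays will be reported at every dose as 100 × (treated − blank) / (untreated − blank), together with counts.

**Decision.** If SRB and counts decline under DHA, we will treat it as a weaker active compound regardless of MUH. Each treatment will then be contrasted with untreated cells, and shared genes will be retained. DHA will serve as an inactive comparator only if all three readouts remain near control at both times. Any interpretation involving cell death will require a dead-cell stain.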